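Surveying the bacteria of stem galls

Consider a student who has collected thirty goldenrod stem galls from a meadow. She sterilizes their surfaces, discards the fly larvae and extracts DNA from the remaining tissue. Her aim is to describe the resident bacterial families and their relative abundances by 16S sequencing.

Such extracts come mainly from plant cells, whose organelle rRNA genes amplify with general bacterial primers. She should therefore pilot chloroplast-discriminating primers (799F/1193R), remove the longer mitochondrial band and classify the reads. Laboratories differ in their success, and host reads may almost disappear or exceed 90%.

If they remain high, her first PCR needs host-matched blocking oligos, made unextendable by 3′ C3 spacers, against whichever organelles appear. Blocking both can enrich bacterial reads around twentyfold in galls, but she must check gain and bias against unblocked libraries.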